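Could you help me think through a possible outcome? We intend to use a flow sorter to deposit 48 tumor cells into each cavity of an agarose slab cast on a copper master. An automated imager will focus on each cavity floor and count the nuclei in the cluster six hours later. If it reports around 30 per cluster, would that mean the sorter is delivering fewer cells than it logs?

You could get that reading from a perfectly accurate sorter. Agarose cavities cast on copper can retain roughly a tenth to a half of incoming cells on their sides, out of view of an imager focused on the floor. Most stay there for days, so a later scan won't resolve it.

Separate delivery from collection. Sort test drops onto a slide and count their cells. Then load about five spare cavities and take stacks from the rim all the way down, at about two hours and on the following day. Count everything outside the cluster.

If the drops contain 48 cells and about 18 sit on the walls, the sorter is fine and your spheroids start with 30. If the drops contain 30 and essentially no cells lie outside the clusters, delivery is short and the cavities are collecting properly. Both losses can also occur together.

Report delivery and delivery minus outside cells separately, with the imaging time. Adjust the sorter if the drops are short, and try air-formed agarose wells if the walls keep holding a large share.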